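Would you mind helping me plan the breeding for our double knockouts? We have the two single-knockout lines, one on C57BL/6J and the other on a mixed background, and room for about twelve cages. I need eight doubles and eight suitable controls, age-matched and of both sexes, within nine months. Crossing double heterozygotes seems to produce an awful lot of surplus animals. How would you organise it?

I'd use three generations, assuming the genes are unlinked and the knockouts are viable and fertile.

Cross the single knockouts in two or three cages now. At about month three, intercross the double heterozygotes in four trios. Keep offspring that are knockout for one gene and heterozygous for the other, each type being one in eight.

Around month six, mate those two types together in four or five simultaneous trios, leaving cages for weaning. A quarter of the pups will be doubles and a quarter double heterozygotes, giving littermate controls, which matter on your mixed background. About 50 to 60 pups should cover four per sex per group, aged roughly eight weeks by month nine.

If either heterozygote has a phenotype, you'll need wild-type controls, so stay with the intercross and collect successive cohorts.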